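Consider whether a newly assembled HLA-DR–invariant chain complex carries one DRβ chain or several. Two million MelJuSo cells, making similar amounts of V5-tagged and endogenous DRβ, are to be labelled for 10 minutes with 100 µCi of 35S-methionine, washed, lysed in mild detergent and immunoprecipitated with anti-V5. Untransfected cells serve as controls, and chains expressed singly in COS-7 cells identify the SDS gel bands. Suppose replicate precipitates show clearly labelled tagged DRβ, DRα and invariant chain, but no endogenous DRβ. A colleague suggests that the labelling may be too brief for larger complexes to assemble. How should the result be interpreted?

A DRβ chain made during the pulse enters an endoplasmic reticulum where assembly is already under way. It meets older, unlabelled chains and partly filled complexes, many containing V5-tagged DRβ. The antibody captures these whether or not the tagged chain is radioactive.

The colleague's objection would be strong if whole complexes had to form from scratch within ten minutes. However, a labelled endogenous chain need only join one that already contains a tagged chain. If complexes accepted three β chains, two of every three additions would be to an occupied complex, and with similar expression, at least half of those would contain the tag. Labelled DRα and invariant chain in the precipitate show that new chains do find partners within the pulse. Hiding endogenous DRβ would require a special delay before a new chain could join an occupied complex, which is possible but is an extra assumption.

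Selective loss during washing and mild lysis is also unlikely, since the other partners remain attached and the two β chains should bind alike.

The result therefore favours one DRβ chain per newly assembled complex, and brief labelling alone does not explain it away. A 30–60 minute chase would test the separate possibility that further chains join later.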